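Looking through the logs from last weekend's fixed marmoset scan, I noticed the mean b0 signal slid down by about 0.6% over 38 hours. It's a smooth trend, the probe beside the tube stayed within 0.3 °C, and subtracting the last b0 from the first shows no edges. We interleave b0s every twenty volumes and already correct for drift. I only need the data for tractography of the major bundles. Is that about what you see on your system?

I don't have a system of my own to compare with, but 0.6% over 38 hours is very good stability. Drifts of a few percent are reported in much shorter diffusion scans. Your steady temperature and clean subtraction also argue against meaningful warming or sample movement.

A b0 every twenty volumes is ample to capture such a smooth trend, and even uncorrected, it would have a negligible effect on the major bundles. Keep your usual correction and go ahead with the tractography.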